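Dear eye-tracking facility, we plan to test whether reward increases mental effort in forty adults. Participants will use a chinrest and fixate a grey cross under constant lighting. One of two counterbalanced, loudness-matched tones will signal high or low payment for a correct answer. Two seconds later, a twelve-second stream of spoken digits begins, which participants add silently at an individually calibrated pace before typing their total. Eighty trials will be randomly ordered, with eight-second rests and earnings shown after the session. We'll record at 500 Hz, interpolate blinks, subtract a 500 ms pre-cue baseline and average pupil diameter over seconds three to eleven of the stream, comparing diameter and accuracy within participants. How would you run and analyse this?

Several things besides effort can widen a pupil, so I am checking which could differ by reward and reach the averaging window. Lighting and fixation are constant, the chinrest limits geometric error, and counterbalancing separates tone identity from payment. Earnings appear only afterwards, which removes responses to trial-by-trial winnings.

The cue will probably cause a brief dilation of its own. However, averaging begins about five seconds later, when most of that transient should have passed. The baseline precedes the cue, so subtracting it cannot remove part of the reward effect. At the other end, the window closes before typing, and the pupil's lag further limits contamination from movement preparation. Eight seconds of rest should allow substantial recovery, while random ordering keeps leftover dilation from consistently favouring either condition.

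Sustained excitement about payment is harder to separate from effort, since both engage arousal. Still, you are measuring during continuous calculation and also recording accuracy. Greater dilation with better performance would support increased effort, whereas dilation alone would be less decisive. I see that as an ordinary limit on interpretation that the paired measures already address.

Participants might lose the total and give up, but individual pacing should limit both overload and ceiling performance. Giving up more often for low payment would itself be part of the effect you want to measure. Blink rates may differ too, although interpolating brief gaps should barely shift an eight-second mean. Silent addition avoids speech movements, and any glances at the keyboard should come after the window.

I would run and analyse this as planned, comparing each participant's baseline-corrected diameter and accuracy between high and low payment. I am fairly confident that the risk of a timing, visual or motor artefact masquerading as increased effort is low.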